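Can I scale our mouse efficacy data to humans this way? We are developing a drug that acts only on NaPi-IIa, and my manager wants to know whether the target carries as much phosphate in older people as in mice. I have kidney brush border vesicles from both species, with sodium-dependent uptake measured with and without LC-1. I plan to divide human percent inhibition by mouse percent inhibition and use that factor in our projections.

That factor could make your drug look up to twice as promising as it should. LC-1 was published against NaPi-IIa, but it also shuts down NaPi-IIb and NaPi-IIc. Your ratio therefore compares total SLC34 activity, which is similar in the two species. NaPi-IIa itself carries about 80% of uptake in mice and nearer 40% in older adults. Another 20–40% of human uptake goes through NaPi-IIb/c, which your drug would spare.

Divide every preparation among solvent, a selective inhibitor such as BAY-767, and LC-1, titrating both compounds to check for saturation. Take NaCl minus KCl uptake for each arm to get V, S and P in that order. Compute (V − S)/V for each individual, then divide the human mean by the mouse mean. Expect something closer to a half than to one.

Keep the LC-1 arm, because it splits the spared uptake into NaPi-IIb/c, (S − P)/V, and non-SLC34 transport, P/V. In your mice, S should almost equal P.

The human figures rest on a few non-transplantable kidneys, so use your own donors' values, and don't present a vesicle ratio as clinical efficacy.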